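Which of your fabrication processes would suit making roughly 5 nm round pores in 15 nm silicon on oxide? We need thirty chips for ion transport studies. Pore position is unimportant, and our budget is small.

I'd use gold nanoparticle-catalyzed etching, which needs no lithography and handles thirty chips in one batch. Keep peroxide near 20 mM, since in silicon this thin, more can drive gold sideways and cut slits, even in HF-rich baths.

Deposit 200 nm citrate gold on freshly HF-dipped silicon. Particles this large detach on reaching the oxide, leaving roughly 5 nm pores. Etch for about 60 seconds in freshly mixed water, 49% HF and 30% peroxide at 160:320:1 by volume, protecting any backside oxide, then strip leftover gold with iodine/iodide. Check spare pieces by SEM and TEM first, as your wafers may differ, and halve the peroxide if slits appear. Small splashes of this HF can kill, so use 10 to 20 µL per chip, with training, proper protection and calcium gluconate on hand.

For transport, you'll also need backside windows with the buried oxide removed beneath the pores. Pore counts vary, so make about fifty chips and screen by conductance.

If you need exactly one pore per chip, dielectric breakdown is cheap, though best established in nitride. TEM drilling offers better size control but costs more.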